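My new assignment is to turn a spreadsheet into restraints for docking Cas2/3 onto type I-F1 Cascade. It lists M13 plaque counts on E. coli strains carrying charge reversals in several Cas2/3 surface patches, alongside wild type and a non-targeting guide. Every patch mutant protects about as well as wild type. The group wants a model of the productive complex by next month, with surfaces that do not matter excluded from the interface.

The natural first move is to mark every tolerated patch as a non-contact and start docking. But that assumes that losing Cas2/3 recruitment would bring plaques back. Cascade can hold M13 down by itself, so I might exclude the true interface. Our non-targeting guide is no safeguard, as it also prevents Cascade binding.

I need a strain with the targeting guide and Cascade but no Cas2/3. The evidence for this effect is narrow, and that strain will tell me whether it applies here. If it is just as protected, the spreadsheet supplies no restraints.

For usable data, I will request transformations of that strain, wild type and each mutant with multicopy target and non-target plasmids. The target needs a PAM and a complete match, and the plates need inducer and selection for everything. From three or more independent repeats, I will compute non-target over target colonies per microgram.

My floor is the Cascade-only ratio, since binding partly impedes plasmids too. Provided wild type rises convincingly above it, mutants near that floor become candidates for testing with purified proteins. Docking waits until then.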